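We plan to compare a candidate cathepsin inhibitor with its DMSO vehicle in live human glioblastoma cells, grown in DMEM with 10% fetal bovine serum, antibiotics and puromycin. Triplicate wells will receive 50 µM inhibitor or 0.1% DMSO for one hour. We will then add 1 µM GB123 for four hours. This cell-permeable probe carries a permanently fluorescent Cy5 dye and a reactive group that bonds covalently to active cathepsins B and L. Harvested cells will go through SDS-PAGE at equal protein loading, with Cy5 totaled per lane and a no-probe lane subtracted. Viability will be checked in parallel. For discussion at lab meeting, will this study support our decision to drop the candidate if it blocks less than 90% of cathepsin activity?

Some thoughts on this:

Dropping the candidate below 90% inhibition means the decision rests on whether the treated lane retains more than a tenth of the vehicle signal. Small contributions from anything other than cathepsins could therefore decide it.

The solvent is unlikely to matter at 0.1%, provided the inhibitor wells match. Puromycin is present in both arms, presumably to maintain a resistant line, and the viability check with equal loading covers gross toxicity. We can set those aside.

The lane total is more troubling. Cy5 shines whether or not the probe has reacted with a cathepsin. Unreacted probe retained in cells can run near the dye front, and four hours gives its reactive group time to label other proteins slowly. The medium also holds tens of micromolar albumin, some of which cells take up or carry through washing. The no-probe lane contains none of this fluorescence, so subtracting it removes only autofluorescence. If 10% of the vehicle total comes from these sources, a perfect inhibitor reads as just 90% effective. One that truly blocks 95% leaves 10 plus 4.5 units, reads as about 86%, and gets dropped.

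Timing pushes the same way. Covalent labeling accumulates, so the vehicle signal may plateau while a little uninhibited enzyme keeps reacting in treated cells. If the candidate is reversible, the probe can capture enzyme whenever it lets go. With 5% of activity remaining, and a vehicle reaction that runs for four time constants, treated cells reach about 18% of the control signal. We do not know the actual rate, but it need not be fast to matter.

As designed, the study would not justify dropping the candidate, and we can be fairly sure the bias runs toward rejecting a good compound. We should quantify only the cathepsin B and L bands, taking their background from cells fully blocked with an established inhibitor such as E-64d, and use a short probe pulse shown to be in the linear range, with the candidate still present.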